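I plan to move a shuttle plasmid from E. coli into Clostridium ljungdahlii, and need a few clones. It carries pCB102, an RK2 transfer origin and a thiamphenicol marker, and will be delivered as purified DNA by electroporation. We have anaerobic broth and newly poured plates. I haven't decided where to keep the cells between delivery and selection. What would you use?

An antibiotic-free incubation during plasmid transfer makes me ask whether cells need to stay in contact during it. When they do, surplus liquid can lower the yield, probably because it lets partners separate. That is why E. coli matings with this species are best spread in about 100 µL on agar dried for days, and left to dry completely.

Your DNA, however, enters through the electric pulse. There is no donor cell to hold against the recipient, and the transfer origin goes unused. The incubation only lets the cells repair themselves and express resistance, so water has no pairing to disturb.

Use ordinary liquid recovery. Move the pulsed cells promptly into warm, anaerobic, antibiotic-free broth, keep them at 37 °C until growth resumes, and then plate with thiamphenicol as usual.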